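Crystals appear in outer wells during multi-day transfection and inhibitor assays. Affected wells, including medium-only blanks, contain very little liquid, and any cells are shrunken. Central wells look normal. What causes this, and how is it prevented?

This is evaporation. Outer wells lose water fastest, concentrating the medium until cells shrink and salts crystallise. Crystals in the nearly dry medium-only blanks show that you don't need to blame the inhibitor or transfection reagent.

The most reliable fix is to fill the perimeter wells with sterile water or PBS and use only the inner ones. In a 96-well plate, put 200 to 300 µl in each outer well and 150 to 200 µl of medium in the inner 60. If you need every well, use plates with a fillable moat or a gas-permeable seal designed to limit moisture loss.

Drying this severe also suggests low incubator humidity. Check that the water tray is full and the door seals properly, and keep plates away from the fan and frequent door openings. A loosely lidded box containing a dish of sterile water helps in a busy incubator. For longer assays, replace the medium every 48 hours, including fresh inhibitor.

Before repeating, incubate a medium-only plate for the full assay duration and compare edge and centre volumes, aiming for under about 5 to 10% loss in the wells you'll use. Exclude affected wells from existing data, and check the next ring inward, where drug and salt concentrations may have risen without visible crystals.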